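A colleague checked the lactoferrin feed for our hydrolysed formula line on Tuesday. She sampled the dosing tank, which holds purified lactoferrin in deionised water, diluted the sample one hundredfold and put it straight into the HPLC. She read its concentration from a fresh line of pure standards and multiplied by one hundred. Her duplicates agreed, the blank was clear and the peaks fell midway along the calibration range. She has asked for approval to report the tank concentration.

Her calculation is appropriate. The question for a reviewer is whether the sample passed through a step that could lose protein while the standards bypassed it. That happens when finished dairy products are extracted and cleaned up on heparin. Some lactoferrin may stay associated with the food, and metals such as calcium may prevent some from binding. Laboratories have mixed experience of those losses, so a result for the formula itself would call for a spike check in that product.

Her sample was protein in deionised water, and dilution was its only preparation. There was no food to release it from and no capture step at which to lose it. Repeating the work with an extraction buffer would add nothing.

I would complete the normal record check, confirming the dilution volumes, the peak integration and a calibration r² of at least 0.995. The tank concentration in mg/mL is then the measured value in µg/mL multiplied by 100 and divided by 1,000. With those records in order, she can report the mean of her duplicates.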